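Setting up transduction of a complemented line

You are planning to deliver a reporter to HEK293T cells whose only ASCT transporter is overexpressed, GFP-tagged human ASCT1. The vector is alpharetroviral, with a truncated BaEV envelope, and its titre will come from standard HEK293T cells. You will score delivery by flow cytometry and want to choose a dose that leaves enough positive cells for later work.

Taking the standard titre and adding a margin fails here. That titre mainly measures ASCT2 entry, and your cells' human ASCT1 is hundreds of times less effective.

For delivery alone, switch to VSV-G. If BaEV entry is essential, pilot MOI 0.1, 1 and 3 beside parental, double-knockout, mock and VSV-G controls, counting at least 100,000 cells each on day 3. Spinoculating at MOI 3 (1,200×g, 23 °C, 2 hours) helps only several-fold. Subtract background from equally treated double knockouts, and continue only if the remaining fraction meets your needs.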